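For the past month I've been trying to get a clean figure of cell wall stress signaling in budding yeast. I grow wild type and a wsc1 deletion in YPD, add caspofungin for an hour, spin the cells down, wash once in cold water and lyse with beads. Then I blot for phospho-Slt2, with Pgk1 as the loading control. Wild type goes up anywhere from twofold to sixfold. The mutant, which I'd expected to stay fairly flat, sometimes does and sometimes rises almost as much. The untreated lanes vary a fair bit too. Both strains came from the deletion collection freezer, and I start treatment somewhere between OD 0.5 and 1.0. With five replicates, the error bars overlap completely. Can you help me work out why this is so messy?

I suspect the harvest, because spinning and washing in cold water can activate Slt2 within minutes, including in untreated cells and without Wsc1. Add TCA directly to the culture to 10 to 20%, chill, then pellet and bead beat in TCA. To test this, split one culture and compare both harvests, with and without drug.

Culture density probably adds noise. Grow both strains for at least two doublings, treat at OD 0.4 to 0.5, and harvest a vehicle control alongside. Use single-use caspofungin aliquots and normalize to total Slt2 as well as Pgk1, since Slt2 itself is induced.

If the mutant still varies, streak it out, confirm the deletion by PCR and test three colonies. Also try 15 and 30 minutes, since other sensors such as Mid2 may contribute by an hour. Excess drug might also bypass Wsc1, though that's uncertain. To check, titrate both strains from around the dose that inhibits wild-type growth by 90%, and compare them at the lowest dose that clearly activates wild type.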